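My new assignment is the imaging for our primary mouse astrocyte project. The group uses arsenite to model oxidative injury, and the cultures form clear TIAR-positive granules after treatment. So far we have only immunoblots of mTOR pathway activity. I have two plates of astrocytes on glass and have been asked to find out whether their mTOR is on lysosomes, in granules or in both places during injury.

Most people would first take the best-validated mTOR antibody and co-stain it with both markers, and that was my impulse too. But the choice of antibody could decide my answer. Cell Signaling 7C10 shows mTOR on lysosomes, while Santa Cruz sc-1549-R shows it in granules. Either alone could hide a whole pool, and a clean knockdown would not warn me. I need to run them side by side.

First, I will check mouse reactivity and availability. Without a usable sc-1549-R, I will have to try antibodies against several mTOR epitopes on stressed astrocytes.

Second, I will split each culture, treated and untreated, across matching coverslips, because my secondary cannot distinguish two rabbit primaries. After paraformaldehyde and Triton, one gets 7C10 and LAMP1, and the other gets the granule antibody and TIAR. If the hosts work out, both markers go on both.

Third, I want a Raptor pair. If it leaves lysosomes for granules while 7C10 stays put, I cannot describe the lysosomal pool as intact mTORC1. If Raptor enters granules and I see no mTOR there, I will doubt my reagent before proposing unusual astrocyte biology.

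Fourth, I will measure the ratio of signal under each marker mask to the cytoplasm just outside it, one antibody at a time. No pie chart of total mTOR can come from these numbers.

Last come the checks. The HeLa pattern is a lysosome cluster beside the nucleus with granules outside it, but astrocytes may differ, so I will identify foci strictly by marker. The case for antibody selectivity is qualitative, its cause is unproven, and off-target binding is still possible. I will therefore knock down mTOR in our own cultures and look for loss of both signals, above all in granules. RagA and RagB depletion, which should spread out the lysosomal staining, gives me an independent test.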